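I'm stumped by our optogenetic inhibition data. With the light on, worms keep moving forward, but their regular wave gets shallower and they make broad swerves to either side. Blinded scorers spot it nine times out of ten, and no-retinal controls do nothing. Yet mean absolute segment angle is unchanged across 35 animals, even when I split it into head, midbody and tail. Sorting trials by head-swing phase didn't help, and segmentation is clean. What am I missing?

Most likely two effects are cancelling in your metric. The shallower wave lowers absolute segment angle, while the swerves raise it. Undulation and turning tend to trade off within the same segments, so splitting by region or phase can miss both.

The quickest check is to plot signed curvature kymographs for a few obvious trials. Look for fainter travelling stripes riding on broad bands of one sign.

Then run principal component analysis on signed angles pooled from controls, including turns. Reconstruct every posture from the first two components (eigenworms) to get undulation, which should show regular travelling waves. The remainder is turning. Sum each mode's absolute angles per frame, or left and right swerves will cancel. Compare before and during light, within each animal and during forward runs only. I'd expect undulation to fall and turning to rise.

If those eigenworms miss the altered wave, take each segment's running mean over one undulation period, typically two or three seconds, as the slow bias. Subtract it to leave the wave and compare each component's RMS, adjusting the window if the frequency changes. If the timescales overlap, measure successive peaks and troughs: half their difference gives amplitude and their midpoint gives bias.

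Centroid path curvature, smoothed over one cycle, gives an independent measure of swerving. Settle the settings on a few animals, then apply them unchanged to the rest and the no-retinal controls.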